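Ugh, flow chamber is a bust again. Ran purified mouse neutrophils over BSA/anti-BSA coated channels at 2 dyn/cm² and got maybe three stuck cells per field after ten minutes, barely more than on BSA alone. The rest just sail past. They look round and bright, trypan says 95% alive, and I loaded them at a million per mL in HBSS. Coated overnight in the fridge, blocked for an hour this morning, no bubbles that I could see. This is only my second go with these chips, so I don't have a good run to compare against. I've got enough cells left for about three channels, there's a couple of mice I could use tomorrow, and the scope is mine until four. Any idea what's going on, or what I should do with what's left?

My best bet is that 2 dyn/cm² is too fast, since immune complexes capture neutrophils poorly at that shear without selectins. Check your HBSS bottle too, because firm adhesion through Mac-1 needs divalent cations. If it lacks them, add about 1 mM each of calcium and magnesium just before running, and warm the cells to 37°C.

Run the first coated channel at 0.5 dyn/cm² for five minutes. If little sticks, stop the flow for five to ten minutes, then restart at 0.5 and count what stays. If either works, use the second channel for BSA alone under identical conditions and the third for a repeat, finishing with steps up to 1, 2 and 4 dyn/cm².

If cells won't stick even after settling, suspect the coating. Use the second channel for cells given 100 nM PMA just before loading, and let them settle too. Sticking with PMA points to missing immune complexes, while none points to the cells or buffer.

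For a fresh coating, put BSA down first, block, wash, then add rabbit anti-BSA IgG at around 25 to 50 µg/mL for an hour. Dilute it in plain PBS, because BSA, milk or bovine serum will mop it up. Hold off on tomorrow's mice until you've seen a few leftover cells spread on that coating in a static well.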